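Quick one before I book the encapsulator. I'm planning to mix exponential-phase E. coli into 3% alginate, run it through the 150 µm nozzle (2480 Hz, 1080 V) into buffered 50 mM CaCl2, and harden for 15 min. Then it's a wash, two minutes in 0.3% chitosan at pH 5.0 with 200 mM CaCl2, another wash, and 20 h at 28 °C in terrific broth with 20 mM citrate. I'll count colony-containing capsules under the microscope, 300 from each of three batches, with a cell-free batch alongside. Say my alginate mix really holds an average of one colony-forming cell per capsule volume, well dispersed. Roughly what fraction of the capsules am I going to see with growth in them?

Let's start with the loading. With well-dispersed cells averaging one per capsule, Poisson statistics give us about 37% empty, 37% with one founder and 26% with several. So 63% start occupied, and if a fraction s of founders survive, the fraction with growth is 1 − exp(−s).

Now, could we kill enough founders to matter? A 150 µm nozzle is enormous beside a bacterium, and the shear is mild. The voltage charges the droplet surface without putting a damaging field across the cells, and E. coli tolerates 50 mM calcium chloride well. Chitosan is the serious candidate, because it can disrupt the outer membrane. But we expose the beads for only two minutes, pH 5 is itself harmless over that time, and the polymer binds to the oppositely charged alginate near the surface. The high calcium helps it penetrate somewhat, but also competes with it for binding to the cells.

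Let's put rough numbers on that. If our beads are about 300 µm across and everything in the outer 5 to 10 µm dies, we lose 10 to 20% of founders and see growth in 55 to 59% of capsules. To fall to 40%, we would need to kill about half, which is unlikely with such a brief coating.

Could we miss the survivors? Citrate loosens the calcium alginate core, but the chitosan-alginate membrane should hold the cells in. Twenty hours in rich broth at 28 °C is ample for one cell to produce growth that is obvious beside our cell-free capsules.

So we should expect growth in roughly 60% of capsules, close to the theoretical 63%, or about 180 to 190 of each 300. About four in ten of those occupied capsules will have had more than one founder. Go ahead and book the encapsulator.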